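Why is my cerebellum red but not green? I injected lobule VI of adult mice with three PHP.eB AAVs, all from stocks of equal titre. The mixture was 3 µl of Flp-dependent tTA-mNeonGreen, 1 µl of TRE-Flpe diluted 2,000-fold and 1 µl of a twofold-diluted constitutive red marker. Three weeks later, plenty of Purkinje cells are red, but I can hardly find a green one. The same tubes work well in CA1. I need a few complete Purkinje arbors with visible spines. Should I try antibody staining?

Raise the TRE-Flpe driver first. The red signal shows that delivery worked, but a cell turns green only once leaky Flpe recombines the tTA amplifier and starts feedback. Purkinje cells need far more driver for this than CA1 cells, and staining cannot start that loop.

Your ratio is (driver titre × volume ÷ dilution) ÷ (amplifier titre × volume), which comes to 1:6,000. Aim for about 1:30, or 200 times more driver.

Keep your volumes and dilute the driver just tenfold. Also prepare 3.3-fold and 33-fold dilutions, giving about 1:10 and 1:100. Leave the amplifier undiluted, since activation drops nonlinearly as genomes per cell fall. Inject about 250 nl, replicate each mixture and wait three weeks.

Count green cells among red Purkinje cells, and pick the ratio with separable arbors slightly off centre. At 1:30, expect very roughly one in ten, sometimes only one or two per section, with spines visible unstained. The evidence behind that starting point is thin, so let your own pilot decide, and do not apply it to Cre drivers.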